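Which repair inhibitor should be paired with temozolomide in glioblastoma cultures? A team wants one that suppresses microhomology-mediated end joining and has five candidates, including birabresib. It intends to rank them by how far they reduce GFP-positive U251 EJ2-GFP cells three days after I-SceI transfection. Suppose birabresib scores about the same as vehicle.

**1. Does that score justify discarding it?**

It does not. These cells turn green from birabresib alone, so the total cannot show whether repair has dropped.

**2. What must precede the ranking?**

Expose cells to each candidate or vehicle for three days at the screening dose, leaving out I-SceI. Set aside the score of any candidate that adds considerable fluorescence compared with what cutting normally yields.

**3. How can those candidates still be evaluated?**

Retest them on pre-cut, non-replicating reporter plasmids. Birabresib strongly lowers that end-joining signal, though its chromosomal effect is unresolved, so keep it on the shortlist.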